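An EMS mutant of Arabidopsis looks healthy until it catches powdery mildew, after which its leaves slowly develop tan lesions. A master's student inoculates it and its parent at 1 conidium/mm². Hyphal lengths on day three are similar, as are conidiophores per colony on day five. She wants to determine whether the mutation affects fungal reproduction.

Reinoculate at about 100 conidia/mm² and compare conidiophores per mm² of leaf at seven days, with a sparse set in parallel.

**1. Why do her present counts leave the matter open?**

The fungus depends on live host cells. With few spores, lesions tend to be later and less extensive, so five-day colonies may not yet have met the response that would restrict them.

**2. How does she score leaves once colonies overlap?**

She takes one leaf from each of ten or more plants per genotype and stains with trypan blue. She counts mature conidiophores in five random fields of about 0.16 mm², retaining empty and necrotic ones, and divides by their combined area. Each plant supplies one value, and a separate inoculation checks the outcome.

**3. What would a lower count in the mutant establish?**

Together with normal early growth, it would point to resistance that acts late. How much density itself contributes remains uncertain, since timing and scoring unit also changed. She can check by scoring 1, 20 and 100 conidia/mm² per area on days five and seven.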